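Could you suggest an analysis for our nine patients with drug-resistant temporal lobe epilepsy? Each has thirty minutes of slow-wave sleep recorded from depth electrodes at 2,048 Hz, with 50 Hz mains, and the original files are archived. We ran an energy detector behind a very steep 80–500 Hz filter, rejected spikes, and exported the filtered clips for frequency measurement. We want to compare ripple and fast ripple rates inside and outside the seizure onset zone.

The clips you exported are already filtered, so they cannot reveal a peak below 80 Hz. Short, powerful gamma bursts spill into your band however steep the filter, and they survive spike rejection. They might inflate ripple counts by a quarter or more, though the evidence is limited, so check your own fraction.

Return to the archived files. Take one unfiltered second around each detection, compute a time-frequency spectrum, and locate the event's peak across 60–500 Hz. Tabulate peaks below 80 Hz as gamma, alongside ripples and fast ripples, for both zones.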